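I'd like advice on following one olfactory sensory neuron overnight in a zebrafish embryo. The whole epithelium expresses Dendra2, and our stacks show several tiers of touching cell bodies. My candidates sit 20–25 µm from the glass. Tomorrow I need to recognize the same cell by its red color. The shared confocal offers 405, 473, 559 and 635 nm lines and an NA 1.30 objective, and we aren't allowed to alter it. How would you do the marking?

Those tiers rule out 405 nm light, which would redden cells throughout its cone. Your microscope can do primed conversion as it stands: blue light briefly primes Dendra2, and red light completes the switch, mainly at the focus. At your depth, expect a converted layer roughly 4–5 µm thick.

Keep the NA 1.30 objective, because lower apertures thicken that layer considerably. Deliver 2–4 µW of 473 nm and 1–2 mW of 635 nm light, measured at the sample. With both on at once, sweep a 4–5 µm circle centered inside the cell body at about 2 µs per pixel. Continue for several seconds to a minute, pausing to look with 559 nm excitation.

A dim cell needs more time or another round half an hour later. Extra blue power bleaches it.

The thickness estimate comes from gels, and performance in olfactory tissue is uncertain. Examine side views of a z-stack for red neighbors, and confirm in a spare embryo that the cell stays healthy and detectable overnight.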